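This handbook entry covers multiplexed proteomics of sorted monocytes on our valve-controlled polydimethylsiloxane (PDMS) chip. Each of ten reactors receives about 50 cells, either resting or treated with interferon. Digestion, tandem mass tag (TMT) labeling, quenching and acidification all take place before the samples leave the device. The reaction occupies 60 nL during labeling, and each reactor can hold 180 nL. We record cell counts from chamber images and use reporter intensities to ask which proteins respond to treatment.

**Use Tris to quench on this chip.** The usual hydroxylamine quench, once followed by formic acid, can darken PDMS channels and form bubbles that displace sample or obstruct flow.

1. Coat with 0.01% dodecyl maltoside for one hour, rinse, and dry. Avoid albumin, which consumes TMT and can sharply reduce identifications.
2. Lyse and digest without protease inhibitors, because they remain in the reactor and impair cleavage.
3. Prepare TMT in 10% acetonitrile with 100 mM triethylammonium bicarbonate (TEAB) just before loading, and label for one hour. The tag hydrolyzes in water, but neat acetonitrile is quickly lost through PDMS.
4. Add 20 nL of 200 mM Tris, pH 8, to give 50 mM. Its primary amine captures unused tag without causing trouble at acidification. You can keep the TEAB and your normal pressure settings.
5. **Shake for one hour.** The contents can take 20 minutes just to mix, so a 15-minute quench may leave active tag.
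6. Add 80 nL of 10% formic acid to give 5%. The resulting 160 nL fits the reactor. Hold at 40 °C for 55 minutes if acid-cleavable surfactant needs to be broken down. Without it, less time may suffice.
7. Pool and desalt on C18 to remove salts before injection.
8. Set TMT as a variable modification in the search, and tally complete labeling separately. Counting every match with a tag overstates success.

These Tris conditions are workable but may not be optimal, and no safe hydroxylamine concentration has been established for PDMS. Validate your setup first by photographing a reagent-only run at each stage. If acidification brings bubbles or darkening, repeat once without quencher and once without TEAB to identify the source. In another practice reactor, introduce unlabeled peptide after step 5. If it picks up TMT, extend the incubation or raise the Tris concentration.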